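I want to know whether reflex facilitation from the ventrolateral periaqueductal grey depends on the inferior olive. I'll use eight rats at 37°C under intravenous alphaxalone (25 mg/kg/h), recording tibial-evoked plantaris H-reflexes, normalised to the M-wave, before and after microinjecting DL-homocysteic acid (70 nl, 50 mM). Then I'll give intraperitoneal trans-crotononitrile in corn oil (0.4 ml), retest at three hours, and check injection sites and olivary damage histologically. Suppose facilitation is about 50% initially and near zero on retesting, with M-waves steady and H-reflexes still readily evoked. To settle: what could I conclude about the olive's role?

Your comparison is before versus after in the same rats, so the first thing to weigh is what else changes over three hours. Anaesthetic drift, repeat injection or the oil would have to erase almost all of a 50% facilitation while leaving the reflex readily evoked. Alphaxalone accumulates relatively little and suits long, stable recordings, a few well-spaced 70 nl injections of homocysteic acid should remain effective, and 0.4 ml of corn oil is an implausible central depressant. Steady M-waves also argue against changes in nerve stimulation or muscle recording, although they don't measure anaesthetic depth. Some rundown is possible, but abolition across eight rats is unlikely. A few vehicle-treated rats on the same schedule would confirm that directly.

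A second possibility is a ceiling: if treatment greatly raised the resting H-reflex, there might be no room for enhancement. It would have to sit close to its maximum to hide the whole effect, which you can check from the baseline H/M ratios and by confirming that the reflex can still grow.

The third concerns where the drug acts. Trans-crotononitrile preferentially damages the olive, but it is given systemically and is not perfectly selective. Your histology therefore matters, including whether the periaqueductal grey and cerebellum look intact. Bear in mind that dysfunction can precede obvious cell loss, so damage at three hours may be subtle.

With correctly placed injections and olivary damage confirmed, you could reasonably conclude that the result supports a requirement for an intact inferior olive in this facilitation, under these anaesthetic conditions. It would not show that the signal is relayed through the olive. Losing climbing fibre input also alters ongoing Purkinje cell and cerebellar nuclear firing, so the olive could either carry the signal or keep the cerebellum in a state that permits it.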